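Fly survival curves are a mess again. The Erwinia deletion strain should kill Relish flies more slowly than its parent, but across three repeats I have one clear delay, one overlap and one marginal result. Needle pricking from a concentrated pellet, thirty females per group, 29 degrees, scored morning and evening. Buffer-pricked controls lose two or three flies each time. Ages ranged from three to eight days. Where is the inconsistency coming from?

My best bet is variable dosing from the pellet, with enough bacteria to swamp a modest delay in Relish flies. Your control losses are tolerable.

- Resuspend both strains to the same OD600, and pilot 0.1, 1 and 10. Plate five individual flies per strain immediately after pricking to check delivery. If counts vary severalfold, switch to microinjection.
- Twice-daily scoring can miss the delay when most flies die overnight. Score every two hours through the die-off, or slow things down at 25 degrees.
- Age adds noise, so use flies aged three to five days.

Run three repeats at the lowest reliably lethal dose, alternating strains between vials, and analyse with a Cox model stratified by repeat. If the curves still overlap, compare bacterial loads at six and twelve hours, since any survival effect is probably small.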